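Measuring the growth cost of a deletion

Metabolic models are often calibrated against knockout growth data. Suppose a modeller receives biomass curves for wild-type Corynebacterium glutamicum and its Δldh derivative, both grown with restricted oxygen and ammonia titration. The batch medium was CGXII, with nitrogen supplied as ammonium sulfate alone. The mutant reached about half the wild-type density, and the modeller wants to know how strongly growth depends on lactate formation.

A quick fit would assign the whole deficit to NAD+ regeneration, although much of it may depend on the medium. Urea can restore Δldh growth to about the parent's level, perhaps because it replaces ammonia that a low-acid culture never receives, or because it supplies CO2. Before fitting, grow both strains in replicate with and without 5 g/L filter-sterilised urea, at identical agitation, aeration and volume, with acid available for pH control. Evidence across backgrounds is thin, so let this comparison decide. If the gap closes, model the cost as specific to the medium.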